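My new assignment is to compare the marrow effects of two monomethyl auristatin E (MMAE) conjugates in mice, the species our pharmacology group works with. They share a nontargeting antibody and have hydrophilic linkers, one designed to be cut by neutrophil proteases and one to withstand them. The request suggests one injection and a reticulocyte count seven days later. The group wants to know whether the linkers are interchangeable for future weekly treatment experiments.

Weekly treatment is the intended use, yet the request tests only the first week. In female Sprague-Dawley rats, one hydrophilic stereoisomer pair on a nontargeting antibody leaves reticulocytes close to control a week after one dose. After four weekly doses, the sensitive version depletes marrow markedly and the resistant version barely does. I cannot assume mice behave the same way, but that is good reason to check before calling the linkers interchangeable.

1. I will match hydrophobicity and loading, aiming for about four drugs per antibody and using stereoisomers if available.
2. I will confirm different cleavage by mass spectrometry. That assay takes conjugates with eight drugs per antibody at 500 ng/µL, incubated with neutrophil elastase or proteinase 3 at 10 ng/µL for 2 hours at 37 °C and pH 7.5.
3. To confirm similar nonspecific binding, I will leave fluorescently labeled conjugates in mouse plasma for 96 hours at 37 °C and compare high-molecular-weight species by size-exclusion chromatography.
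4. The essential change is to inject vehicle or conjugate intravenously on days 1, 8, 15 and 22. I will use six mice per group and take 10 mg/kg as a starting point borrowed from rats. Should both conjugates severely deplete marrow, I will try less.
5. I will check that antibody exposure is comparable and see whether unconjugated MMAE is higher with the sensitive linker. Mice have little blood to spare, so satellite animals will supply these samples.
6. I will count neutrophils and reticulocytes on day 8 before injecting, and on days 23 and 29. Calling any injury delayed would also require a day 5 count, to catch an early dip.
7. On day 29, I will have sternum and femur graded for myeloid and erythroid cellularity.

I am booking the animals for a month, and my answer will come from the last two bleeds and the histology.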